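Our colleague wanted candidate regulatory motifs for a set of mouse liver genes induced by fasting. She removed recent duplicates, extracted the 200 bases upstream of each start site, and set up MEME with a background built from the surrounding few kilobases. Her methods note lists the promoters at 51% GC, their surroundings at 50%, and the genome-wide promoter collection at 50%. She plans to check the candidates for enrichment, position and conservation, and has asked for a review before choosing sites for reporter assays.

The plan is sound, and she should keep her background. A local model becomes a concern when the promoters have unusual composition. In an AT-rich gene family, for example, it makes short AT-rich sites look so ordinary that modest enrichment is lost in a search over all possible motifs. One would then also search against all the species' promoters, pool the candidates, and control for composition afterwards.

Her promoters, their surroundings and the genome-wide collection are within one percentage point of each other in GC content. Both models would expect about the same base frequencies, so there is little reason to run a second search.

She can go straight on to her planned checks. These should compare site counts with an equally long adjacent upstream window, compare them with dinucleotide-preserving shuffles, and ask whether the sites are better conserved than other promoter bases. She should correct for the number of motifs and plot positions before discarding any. Candidates that pass all three checks are the best choices for the reporters.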